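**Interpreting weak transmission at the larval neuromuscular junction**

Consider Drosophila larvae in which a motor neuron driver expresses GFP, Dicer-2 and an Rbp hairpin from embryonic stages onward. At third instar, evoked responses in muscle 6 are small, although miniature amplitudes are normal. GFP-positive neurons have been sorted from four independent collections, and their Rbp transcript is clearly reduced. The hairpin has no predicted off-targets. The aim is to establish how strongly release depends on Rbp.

The hairpin has been acting for days, long enough for other active-zone genes to respond. Expect unc-13 mRNA to drop by about half, with synaptic Unc-13A approaching the level left by unc-13 RNAi itself. Both cac and Rim can also decline. Any of these losses could weaken transmission, so a clean off-target prediction cannot establish a single-gene effect.

1. Give unc-13, cac and Rim the same priority as Rbp in qPCR.
2. Match controls for driver, transgenes and insertion site, ideally with a non-targeting hairpin. Check both GFP and Dicer-2 expression.
3. Calculate E^(control Ct − knockdown Ct), with E the amplification factor, and normalize to the geometric mean of the αTub84B and EF1α values.
4. Accept preservation only where the confidence interval excludes meaningful loss.
5. Sum Unc-13A staining within individual Brp puncta, including unc-13 RNAi larvae for comparison.

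Where partners are depleted, attribute the phenotype to the combined change. The mechanism and each gene's share remain unsettled. An independent hairpin tests whether the coupling is biological, and restoring Unc-13 tests its contribution.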